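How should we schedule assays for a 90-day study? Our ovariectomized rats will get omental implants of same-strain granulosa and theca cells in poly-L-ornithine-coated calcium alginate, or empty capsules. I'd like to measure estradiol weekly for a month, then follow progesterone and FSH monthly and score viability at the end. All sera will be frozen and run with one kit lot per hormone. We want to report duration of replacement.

Lot-to-lot drift would be the usual scheduling concern, and your single lots remove it.

Notice, however, that direct measurement stops while the implant material goes on ageing. Stand-in markers work only as long as they move with the output you care about, and changing surroundings may uncouple a cell's products.

Your stand-ins can all look fine as estradiol wanes. In these capsules it can drop from roughly day 40-60 despite level progesterone, suppressed gonadotropins and healthy explants, so you could overstate how long full replacement lasts.

This doesn't happen in every lab, so check by budgeting weekly estradiol through day 90, without thinning out days 60-90. Fit each animal's slope after day 40, and calculate the retained fraction, R = (T90 − C90)/(T30 − C30), from the treated (T) and empty-capsule (C) means on those days. Stable output gives about one. If only estradiol falls, look to the gel before luteinization, and reserve explants for von Kossa staining to check for possible calcification.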